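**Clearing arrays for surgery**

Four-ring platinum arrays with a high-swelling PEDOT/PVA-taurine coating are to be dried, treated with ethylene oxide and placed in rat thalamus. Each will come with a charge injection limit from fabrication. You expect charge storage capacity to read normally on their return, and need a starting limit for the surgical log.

The usual shortcut is to copy the fabrication limit if storage capacity looks normal, but this can overstate safe charge. The injection limit falls after drying and ethylene oxide sterilisation, while storage capacity initially appears unaffected.

After aeration, rehydrate the arrays in buffered saline for 24 hours. Apply balanced biphasic pulses at the original phase width, increasing current until the cathodic end voltage minus access voltage reaches −0.6 V against Ag/AgCl. Divide charge per phase by geometric area. Log this new value as the pre-implant baseline.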